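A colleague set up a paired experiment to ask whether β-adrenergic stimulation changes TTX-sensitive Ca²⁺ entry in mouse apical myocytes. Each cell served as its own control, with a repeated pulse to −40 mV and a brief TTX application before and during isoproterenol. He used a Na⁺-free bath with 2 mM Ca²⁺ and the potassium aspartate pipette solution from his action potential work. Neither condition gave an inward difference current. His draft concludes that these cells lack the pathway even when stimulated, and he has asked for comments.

Repeat the experiment with impermeant NMDG⁺ replacing the pipette K⁺, and withhold the claim of absence. K⁺ escapes through Na⁺ channels, and TTX blocks that efflux along with Ca²⁺ influx. Each subtraction therefore contains opposing currents that can cancel completely. Pairing cannot separate them, and Cs⁺ has the same fault.

Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl and slightly hypo-osmotic to the bath. Exclude Na⁺, K⁺ and Cs⁺ from both solutions. Replace the single pulse with 5 mV steps from −90 to −25 mV, holding at −100 mV. In each condition, subtract records in at least 10 µM TTX and normalize to capacitance.

If any cell still gives outward current, extend dialysis and check stability. A true signal should resist 100 µM Ni²⁺ and 1 µM verapamil and disappear with holding at −50 mV. Support for this remedy is limited to a little room-temperature work, so establish a baseline inward current before testing isoproterenol.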